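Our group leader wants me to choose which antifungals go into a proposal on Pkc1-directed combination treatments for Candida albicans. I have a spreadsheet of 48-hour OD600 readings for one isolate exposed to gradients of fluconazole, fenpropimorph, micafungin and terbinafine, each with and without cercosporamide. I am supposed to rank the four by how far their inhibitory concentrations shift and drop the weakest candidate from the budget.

This ranking only works if every row reports on Pkc1, and I cannot assume that for terbinafine. Cercosporamide suits the other three drugs, but here it can give a false negative and reportedly even rescues hypersensitive mutants. I might cut terbinafine although genetic evidence links its tolerance to Pkc1.

I will hold the decision until I have staurosporine data, ideally for all four drugs so that they are comparable. From a twofold titration across about 5–1,000 ng/mL, I will pick the highest dose allowing roughly 90% growth. I will repeat the gradients with and without it for 48 hours at 30°C, normalize blank-corrected readings to their respective antifungal-free controls, and compare the lowest concentrations achieving 80% inhibition.

The cercosporamide problem is thinly documented, so I will also search our spreadsheet for wells where it improved growth under terbinafine. Every pairing needs that check, because a micafungin response only shows that an inhibitor is active.

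If staurosporine enhances terbinafine, the drug remains a candidate. I will budget for genetic confirmation, given staurosporine's many targets, and for compatibility testing of any future inhibitor.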